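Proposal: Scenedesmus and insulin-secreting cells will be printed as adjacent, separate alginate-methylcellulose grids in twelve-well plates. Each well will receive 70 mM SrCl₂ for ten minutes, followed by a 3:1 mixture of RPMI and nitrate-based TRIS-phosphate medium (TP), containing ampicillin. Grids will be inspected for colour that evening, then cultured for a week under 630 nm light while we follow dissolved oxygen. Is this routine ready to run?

Review: One solution change concerns me, because it takes an organism out of a fabrication reagent and directly into a medium made largely for its partner. Whether cells can live in a medium and whether they can survive a particular route into it are separate questions. Early inspection may answer neither, since dying cells can keep their appearance for some time.

Here the algae pass from strontium to mostly RPMI. They could pass the evening colour check and die over the following days, so that the oxygen record would wrongly suggest that algae have little to offer the co-culture.

Please add one step before running. A five-minute soak in TP, immediately after crosslinking, prevents this delayed death of Scenedesmus. Draw off the strontium, cover the grids completely with TP, wait the full time, and only then add the mixture. A quick rinse helps little, and because the mechanism is unknown, plain buffer cannot be assumed to work. There is no need to fear strontium phosphate precipitation: TP contains less phosphate than RPMI, and the grids stay intact through the soak.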